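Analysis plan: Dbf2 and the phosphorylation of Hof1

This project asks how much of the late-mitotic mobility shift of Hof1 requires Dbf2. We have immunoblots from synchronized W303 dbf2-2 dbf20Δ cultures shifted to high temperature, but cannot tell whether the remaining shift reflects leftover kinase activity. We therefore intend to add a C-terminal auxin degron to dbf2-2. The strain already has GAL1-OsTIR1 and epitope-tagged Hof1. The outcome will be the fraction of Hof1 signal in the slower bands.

The comparison depends on the order of strain construction: CDC14-TAB6-1 must go in before the degron. With Dbf20 absent, a C-terminal miniAID tag leaves the weakened kinase unable to support life, even uninduced. This holds for one repeat as well as three, so we will not try a shorter tag. Any colonies from direct tagging would be suspected of mistargeting or suppression.

1. We will introduce CDC14-TAB6-1 by crossing and verify it by sequencing. This dominant allele weakens Cdc14 retention in the nucleolus, partly replacing the essential job of Dbf2.
2. We will then add 3×miniAID-kanMX to dbf2-2, select on YPD with G418 at 25°C, and confirm both the junction and the temperature-sensitive mutations.
3. Candidates and their untagged parent will be spotted at 30°C on YPD, on 2% raffinose with 1% galactose, and on that galactose medium with 0.1–0.25 mM indoleacetic acid. We will accept clones that stop proliferating only on the last medium, where the parent should grow.
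4. Independent clones will be frozen with their full genotype, including background markers and any remaining wild-type CDC14.
5. A western blot time course of the tagged kinase at 30°C will set the harvest time. The plate test cannot show how much protein remains.
6. We will divide slow-band Hof1 signal by total Hof1 signal and compare tagged with untagged cells. Both will carry CDC14-TAB6-1 and receive the same temperature, sugar and auxin. The earlier blots cannot serve as controls, because deregulated Cdc14 could change the shift by itself.
7. Budding, DNA content and lysis will be recorded so that samples can be matched by stage. We will not assume a uniform arrest, since depleted cells can split their septin rings and rebud.

Combining heat with degradation will require a separate pilot. Our conclusions will apply to cells carrying the bypass.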